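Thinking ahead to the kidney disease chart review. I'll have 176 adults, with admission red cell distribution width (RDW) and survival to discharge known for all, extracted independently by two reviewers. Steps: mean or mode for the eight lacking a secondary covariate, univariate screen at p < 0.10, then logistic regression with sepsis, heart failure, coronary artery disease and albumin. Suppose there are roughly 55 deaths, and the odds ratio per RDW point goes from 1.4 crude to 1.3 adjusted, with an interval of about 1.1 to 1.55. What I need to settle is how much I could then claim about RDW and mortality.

Your eight incomplete records are worth a moment, because filling in a mean or mode blurs a covariate and can leave some of its effect attached to RDW. But they are only 4.5% of the cohort, and RDW and outcome are known for everyone. Your entire adjustment moves the odds ratio from 1.4 to 1.3, so correcting one covariate in eight people would have to do about three times as much again to erase the association. That is very unlikely, and a rerun on the 168 complete records should look much the same.

The model's size is also reasonable, with 55 deaths for five predictors. Screening at p < 0.10 makes the interval somewhat optimistic and can drop a useful confounder, but if RDW was your question from the outset, it is unlikely to have manufactured this result.

The real limit on your wording is what RDW stands for. It reflects anaemia, iron status, inflammation and severity of illness, which your covariates capture only partly. Haemoglobin or kidney disease stage could plausibly account for some of the remaining association. That leaves RDW a valid marker of risk, but means that "independent" applies only to the variables you included.

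You could therefore say that, in this cohort, higher admission RDW was associated with in-hospital death after adjustment for sepsis, heart failure, coronary artery disease and albumin, with about 30% higher odds per point, and an interval compatible with roughly 10% to 55% higher. Keep the word "odds", since with 31% mortality the increase in risk is smaller, roughly from 31% to 37% for one extra point in a patient at average risk. That supports RDW as a candidate prognostic marker. It would not establish causation, a clinical cutoff or an improvement on existing risk scores.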